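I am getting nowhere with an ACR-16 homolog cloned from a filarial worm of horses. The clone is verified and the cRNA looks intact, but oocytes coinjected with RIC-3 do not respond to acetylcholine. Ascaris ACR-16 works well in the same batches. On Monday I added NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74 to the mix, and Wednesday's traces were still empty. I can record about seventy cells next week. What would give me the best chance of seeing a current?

Your best chance lies with proteins you have already injected. Helpers that would each produce a current can cancel that benefit when combined, so Monday's mixture has ruled out none of them.

Make five groups of fourteen cells. Use Ascaris ACR-16 with RIC-3 as the positive control and your receptor with RIC-3 as the baseline. Give the remaining groups the baseline plus just one of NRA-2, NRA-4 or EMC-6. Resist pairing the NRA proteins, despite their reputation as partners. Leave the UNC proteins aside for now.

Inject 12.5 ng of each cRNA in 50 nL, and test all groups with 100 µM acetylcholine on day three, because day two can understate weak expression. Success may mean only tens of nanoamperes.

I would favor NRA-2, but the evidence is narrow, so repeat whichever wins in new oocytes. Only then add another protein, balancing total RNA with an unrelated cRNA, and keep it only if the current beats your best single addition. If no single helper works, try pairs. If responses stay tiny, swap in the large intracellular loop from Ascaris and screen again, treating that chimera's pharmacology as approximate.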